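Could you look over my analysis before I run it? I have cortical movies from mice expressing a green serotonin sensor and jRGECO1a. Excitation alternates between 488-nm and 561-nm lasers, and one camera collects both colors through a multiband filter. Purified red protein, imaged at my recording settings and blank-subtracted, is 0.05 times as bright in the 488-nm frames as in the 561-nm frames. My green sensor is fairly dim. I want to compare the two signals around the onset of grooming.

You can use the ordinary one-way correction. Red frames become suspect when a phosphor-converted 565-nm LED supplies the excitation, because its secondary peak near 425 nm can slip through a bandpass and excite the green sensor, whose emission then crosses the multiband filter. Your 561-nm laser has no such peak, so you need no additional longpass.

Blue light does still excite jRGECO1a directly, and your dim green sensor makes that contribution worth removing.

1. For each pair of frames, calculate F488(corrected) = F488 − 0.05 × F561 on the intensities. This coefficient applies at the powers and exposures you calibrated.
2. Compute green ΔF/F from the corrected values and red ΔF/F from the 561-nm frames. Handle hemoglobin absorption as you normally would, since the subtraction ignores it.
3. Inspect the cross-correlation using a few coefficients around 0.05. A negative dip at zero lag suggests that you have removed too much. Do not aim for zero correlation, because the signals may truly covary.

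Then align both traces to grooming onset and compare them as planned.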